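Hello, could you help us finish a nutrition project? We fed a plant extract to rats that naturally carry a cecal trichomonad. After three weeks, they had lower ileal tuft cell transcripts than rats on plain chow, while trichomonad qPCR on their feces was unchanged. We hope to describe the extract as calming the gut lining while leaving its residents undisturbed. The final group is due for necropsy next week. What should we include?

Publishing now could credit the extract with calming the host when it has merely thinned the protists. In mice, fecal Tritrichomonas can hold level while cecal numbers drop, and tuft transcripts follow the latter. I can't assume this carries over to rats, so test it.

At necropsy, pair each rat's ileal RNA with trichomonad qPCR on its cecal contents. Don't rely on ileal qPCR or cecal succinate instead. Model expression against cecal copies, diet and sex, and pursue a direct host effect if the diets still differ at equal burden.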